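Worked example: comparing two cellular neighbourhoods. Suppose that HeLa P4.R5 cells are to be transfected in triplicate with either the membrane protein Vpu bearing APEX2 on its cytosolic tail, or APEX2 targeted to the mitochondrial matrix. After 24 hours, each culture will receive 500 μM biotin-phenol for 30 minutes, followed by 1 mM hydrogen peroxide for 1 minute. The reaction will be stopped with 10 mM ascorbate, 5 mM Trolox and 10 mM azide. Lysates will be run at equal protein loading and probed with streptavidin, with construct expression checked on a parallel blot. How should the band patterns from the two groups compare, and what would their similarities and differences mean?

Both groups should give many biotinylated bands across a broad size range, with clearly different patterns that repeat across triplicates, plus a few shared bands.

APEX2 converts biotin-phenol into short-lived radicals that label nearby proteins and cross membranes poorly. Vpu–APEX2 will therefore mark cytosolic proteins and cytosol-facing membrane proteins around the ER, Golgi and endosomes, while the matrix construct marks matrix proteins and the inner face of the inner membrane.

Could the cells' own signal be mistaken for this labelling? Naturally biotinylated carboxylases will appear, most prominently near 75 and 130 kDa, but they form only a few recognizable bands and are equally abundant in both groups. HeLa cells have little peroxidase activity capable of labelling with biotin-phenol in one minute, and that background is also shared. Neither source can create a construct-specific pattern.

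With expression confirmed, the differing bands reflect different protein neighbourhoods, indicating proximity without necessarily implying binding. The strong shared bands are mostly carboxylases, and other matching bands may simply be different proteins of similar size.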